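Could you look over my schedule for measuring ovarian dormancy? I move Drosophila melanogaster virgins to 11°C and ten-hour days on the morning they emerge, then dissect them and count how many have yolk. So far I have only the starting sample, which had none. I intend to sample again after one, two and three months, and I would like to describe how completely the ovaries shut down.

Move more of your sampling into the first month, because deep arrest is temporary. Roughly half the females are likely to make yolk within one to two weeks. Yolk becomes rarest around week three, then returns in about half by weeks six to nine while they are still cold. Monthly samples would miss the first rise and could miss the minimum.

Dissect at weeks 0, 1, 2, 3, 4, 6 and 9, taking at least four independent groups of about ten each time. Call a female positive if any chamber has reached stage 8, and note her most advanced stage and any degeneration. Plot each proportion p with its standard error, sqrt(p(1−p)/n), for n females, remembering that vial differences add uncertainty.

Your starting sample is the negative control. Add females held for a week at 25°C, which should all have yolk, and rewarm a group at week three, expecting some mature eggs within a week.

The trough's timing rests on limited evidence, so find it separately for every strain you use.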